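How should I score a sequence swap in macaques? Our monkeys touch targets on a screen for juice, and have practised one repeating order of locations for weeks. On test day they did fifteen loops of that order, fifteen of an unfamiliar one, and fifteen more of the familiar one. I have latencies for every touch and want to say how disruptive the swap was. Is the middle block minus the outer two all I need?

Score the start of the swap on its own: take median correct latency in the first two unfamiliar loops minus that in the two loops just before them. Humans start adapting within two or three loops and need about as long to settle back, so your subtraction risks both a lowered middle block and a raised baseline.

Measure adaptation as the first two minus the last two unfamiliar loops, less that difference in the preceding block. Treat the final block separately as recovery. This timing comes from sparse human gaze data, so plot every loop. If the middle block is flat, pooling it is more precise.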